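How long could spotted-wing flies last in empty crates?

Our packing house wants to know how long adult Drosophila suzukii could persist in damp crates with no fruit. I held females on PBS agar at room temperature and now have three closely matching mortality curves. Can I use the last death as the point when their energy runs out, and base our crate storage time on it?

Most people would take that last death and add a day for safety. However, flies on PBS can die before their fuel is spent, so even the padded figure could be too short.

In D. melanogaster, keeping the buffer, salts and trace metals of the holidic diet in 2% agar stretches survival to as much as ten days or so at 29°C. It also uncovers a late phase, when oenocytes shed lipid and small droplets show up in the fat body. That rests on little evidence, and you cannot borrow the number for your species or temperature.

Make that base from the published recipe, dropping every sugar, amino acid, lipid, vitamin and nucleic acid precursor. Compare it with PBS, plain agar and a pH-matched version without acetic acid, its only calorie source. Use 15 mated females per vial at 65% humidity, change vials every other day, and score morning and evening.

If another calorie-free medium beats PBS, your original figure understated their endurance. Test moribund flies for triglyceride and glycogen, then validate the storage time under crate conditions.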